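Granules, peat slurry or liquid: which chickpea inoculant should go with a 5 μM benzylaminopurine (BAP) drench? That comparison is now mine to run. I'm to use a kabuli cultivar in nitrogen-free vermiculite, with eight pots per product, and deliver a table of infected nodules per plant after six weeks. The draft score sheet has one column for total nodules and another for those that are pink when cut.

Above all, I must grow some plants with BAP and no inoculant, and section whatever pink structures they make. This cytokinin induces uninfected pseudonodules on chickpea, and mature ones have pink centres and vasculature around the edge, much like real nodules. Those are visual descriptions without measurements behind them, and cultivars might differ. Unchecked, my table could credit a product with the hormone's work.

At sowing, I'll put those pots beside two solvent groups, one inoculated to show true nodules and one uninoculated to reveal stray rhizobia.

At harvest, I'll count everything, halve the mature structures and fill in the colour column. Several from each control, pink ones included, go into 3% agarose for 100 μm sections and 0.05% toluidine blue at pH 4.4. I'm looking for big cells stained dark purple, as against the smaller, internally unstained cells of a pseudonodule.

This is a general stain, and a few infected cells could slip past it. If doubt lingers, or an uninoculated plant seems infected, I'll spend another growth cycle on re-inoculation. That means surface-sterilising for 5 minutes in 1% sodium hypochlorite, rinsing, crushing, culturing for 48 hours at 28°C on Bergersen's Modified Medium and applying the isolates to sterile-grown chickpea. I should expect bacteria even from pseudonodules, but those won't nodulate. True nodules go through alongside, and nodulation by their isolates tells me the test works. If rhizobia have reached my uninoculated pots, I'll fix the source and resow.

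The product pots may carry both kinds of structure. Should colour fail, my first attempt will be to draw structures at random from each plant and calculate total count × (number infected ÷ number sectioned). I have no assurance of its accuracy on such mixtures, so that column will be headed "estimated".

If pink turns up only with infection, the draft sheet stays. If pink structures lack infected cells, I'll choose the product from the sections.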